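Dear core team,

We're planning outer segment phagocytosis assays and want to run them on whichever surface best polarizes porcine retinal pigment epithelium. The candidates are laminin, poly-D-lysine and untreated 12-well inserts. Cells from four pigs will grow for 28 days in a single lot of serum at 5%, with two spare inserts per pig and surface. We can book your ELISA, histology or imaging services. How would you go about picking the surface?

Dear colleagues,

Serum variation is the first concern with these cultures, but one lot at one concentration takes care of it.

What shapes our advice is that your groups differ in a layer lying directly under the cells. Whenever a measurement is collected through the material being compared, it may reflect that material's handling of the signal as well as the behaviour of the source.

That matters because the handiest polarity test is to sample both chambers for VEGF, which these cells secrete mainly downward, through your coatings. After a four-hour collection, correctly polarized cultures can read about even on laminin and apically biased on poly-D-lysine, leaving untreated inserts looking best. The coatings may trap VEGF, or basal bias may need slow apical clearance that a short collection misses. Neither idea has been tested, but you could end up abandoning a good surface for your phagocytosis work.

Please book histology and imaging, so that we can rank the surfaces by where the membrane protein BEST1 sits in the cells. Fix the spare inserts in 4% paraformaldehyde for 30 minutes. Give them 30 minutes each in 10% and 20% sucrose, then leave them in 30% overnight at 4 °C. We'll cut 10 µm frozen cross-sections, stain BEST1 and nuclei, and image at 63×. For each face of the monolayer we'll divide summed fluorescence by signal area, then report basolateral over apical, which exceeds one in correctly polarized cells. Take the surface with the highest mean, provided its lead exceeds the variation among pigs, and use any VEGF results only as support.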